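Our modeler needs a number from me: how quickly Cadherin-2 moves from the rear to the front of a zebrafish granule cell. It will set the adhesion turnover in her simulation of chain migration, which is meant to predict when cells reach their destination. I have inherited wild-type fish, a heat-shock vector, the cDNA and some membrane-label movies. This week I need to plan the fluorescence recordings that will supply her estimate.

An overexpressed cadherin can follow full-length partners by lateral association, even without its tail. That lets me remove EC2–EC4 and exchange the tail for a photoconvertible protein, leaving the charged residues next to the membrane. Keeping the tail would mimic a migration-blocking dominant negative, and intact protein can stall cells too, so either could give her a rate from arrested neurons. Cells bright with the double deletion should keep moving. Evidence is limited, so I will confirm normal movement and association before tracking converted patches, and label the result as the reporter's rate.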